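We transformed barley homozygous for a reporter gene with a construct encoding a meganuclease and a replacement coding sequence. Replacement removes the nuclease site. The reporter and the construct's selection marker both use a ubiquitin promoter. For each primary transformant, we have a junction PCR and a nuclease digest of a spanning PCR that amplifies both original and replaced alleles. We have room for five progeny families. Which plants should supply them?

Start with what produces each signal.

A junction band requires only that two primer sites lie close together. Replacement achieves this, but a donor carrying the target's promoter can also recombine with itself or another copy and integrate elsewhere. That junction is real DNA, so template-switching controls cannot expose it.

The digest counts surviving sites. A heterozygous replacement leaves half, but so can an end-joining mutation, or a patchwork of altered cells that misses the germline. A half-cut plant with a perfect junction therefore need not carry anything useful.

Complete resistance requires losing both sites in nearly every sampled cell. This probably reflects strong, early cutting, which also favors heritable replacement. One allele may be replaced while the other is mutated. Repair can also use homology at one end and end joining at the other, so true targeting can give an oversized junction.

The procedure follows from this reasoning.

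1. Map the primers against the entire transferred DNA to see whether it could create the junction.
2. Calculate cut signal divided by total signal, beside a starting-line control that cuts completely. Score roughly 0, 50, 75 or 100%.
3. **Advance fully resistant plants with any junction first, including oversized ones.** Give spare places to half-cut plants, and rank the rest last.
4. Self each candidate, since end joining alone can cause resistance. A nonchimeric heterozygote gives at least one replacement homozygote among n offspring with probability 1 − 0.75^n, or 97% for twelve. Test more if you suspect chimerism.
5. Find offspring that retain the junction but are negative in a PCR specific to the original allele. Confirm by size or sequencing that their spanning product is solely donor-derived. An independently segregating junction lies elsewhere.
6. Check both ends by DNA blotting and long-range PCR.

Evidence for this ranking is thin, and nuclease activity is inferred, so let inheritance decide each case.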